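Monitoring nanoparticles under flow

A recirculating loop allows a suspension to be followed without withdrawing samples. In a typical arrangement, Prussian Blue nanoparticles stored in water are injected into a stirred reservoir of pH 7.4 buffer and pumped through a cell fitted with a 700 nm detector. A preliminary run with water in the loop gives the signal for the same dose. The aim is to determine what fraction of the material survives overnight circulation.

Take the full-scale value from the buffer run itself. Zero the detector on buffer at working temperature, inject, and record A₀ as soon as the loop is uniformly mixed, ideally within a minute. At steady pH, percent remaining is 100 × A(t)/A₀.

The water run is unsuitable because entering pH 7.4 shifts the absorption band to shorter wavelengths and weakens it by around 20%, depending on formulation. This response is reversible and complete in seconds, whereas breakdown takes hours. Scaling to water would record intact particles as lost.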